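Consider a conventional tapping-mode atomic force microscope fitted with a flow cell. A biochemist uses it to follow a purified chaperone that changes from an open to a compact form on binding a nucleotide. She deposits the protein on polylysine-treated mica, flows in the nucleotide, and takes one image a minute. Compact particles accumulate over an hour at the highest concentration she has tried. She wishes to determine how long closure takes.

Images of this kind come from molecules attached firmly enough to survive the passing tip. The same contacts can oppose the movement of their domains, and a positively charged coating may also bind nucleotide. Whatever the scanner's speed, the recorded time can therefore reflect the support as much as the protein. Fitting the hour-long curve, or raising the dose further, leaves that question open.

The remedy is to use the weakest attachment that still permits imaging.

1. Prepare uncoated, freshly cleaved mica with a 30-minute soak at room temperature in 1 M KCl containing 10 mM Tris-HCl, pH 8.0. Prepare untreated and polylysine-coated pieces alongside it.
2. Rinse each into the same buffer, chosen to support the chaperone's activity and containing any required magnesium.
3. Let protein adsorb for roughly 30 minutes. Adjust dilution and gentle washing to retain ten or more isolated molecules in a field.
4. Image the starting state, then introduce a nucleotide concentration known to work in solution. Match pH and delivery across the surfaces.
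5. Accept movement between images. Relocate the molecules, align them, and average about ten for each time point, allowing for when each was scanned. Include them whether or not they have closed, and compare the averages with single particles.
6. Flow in buffer alone as a control, and test whether removing nucleotide restores the open form.

If closure is much faster or needs less nucleotide on a weaker surface, take the timing from that surface. Closure that is complete by the first image gives only an upper bound and calls for a faster instrument. If molecules detach, try a supported bilayer to which they can bind.

Support for this approach comes from the channel P2X4, and the mechanism remains uncertain. The surface comparison is therefore a necessary step for each new protein.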